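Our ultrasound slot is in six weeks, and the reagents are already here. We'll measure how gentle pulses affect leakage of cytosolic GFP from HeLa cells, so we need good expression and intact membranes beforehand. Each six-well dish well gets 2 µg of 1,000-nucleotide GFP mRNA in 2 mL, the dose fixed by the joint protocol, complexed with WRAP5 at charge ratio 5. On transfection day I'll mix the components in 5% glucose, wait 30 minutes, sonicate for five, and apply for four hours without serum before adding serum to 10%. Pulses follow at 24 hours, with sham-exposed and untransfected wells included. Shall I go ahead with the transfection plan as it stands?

I need membranes that are still normal at 24 hours, so I should check what the transfection does besides delivering RNA. The 5% glucose is roughly isotonic and gets diluted in medium, and HeLa cells tolerate four hours without serum. Sonication could shear naked mRNA, but by then it is condensed with peptide, which should give some protection.

That leaves WRAP5, whose concentration is hidden in the charge ratio. At about 330 g per mole of nucleotide, 2 µg of mRNA carries 6 nmol of phosphate, so ratio 5 requires 30 nmol of positive charge. I recall WRAP5 being a leucine- and tryptophan-rich 15-mer with four arginines, giving four or five charges depending on whether I count the amino terminus. That means 6 to 7.5 nmol in 2 mL, or roughly 3 to 4 µM. From memory, typical siRNA transfections use only a few hundred nanomolar, so their reputation for gentleness doesn't cover my dose.

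Only about a fifth of that charge is needed to neutralize the RNA, so much of the peptide could be free or loosely bound. Cationic amphipathic peptides enter cells by disturbing bilayers, and low micromolar concentrations can permeabilize them, especially with no serum to bind the excess. I don't know the threshold for my cells. Twenty hours in serum should let small lesions reseal, but it won't restore dead cells, and stressed survivors might respond differently to pulses. Sham wells would reveal baseline leakage only once the slot was being spent, and untransfected wells have no GFP to lose.

The RNA dose is fixed, but I can lower the ratio, and I have both reagents and time. Membrane damage is too plausible for me to go ahead unchanged. I'll first compare ratios of 1.5, 2, 3 and 5 against untreated cells, scoring GFP at 24 hours and propidium iodide uptake at four and 24 hours, then use the lowest ratio that gives adequate expression with baseline permeability.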